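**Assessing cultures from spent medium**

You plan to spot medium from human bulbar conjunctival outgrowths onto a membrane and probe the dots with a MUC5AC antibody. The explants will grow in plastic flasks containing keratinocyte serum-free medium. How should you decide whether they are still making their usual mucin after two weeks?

Calling a positive dot "maintained production" would overlook a near-total loss. At two weeks, these cultures still stain and their secretions contain a smaller MUC5AC form, although the mRNA is undetectable and lysates hold barely any full-size protein. Dots cannot distinguish sizes.

Instead, resolve reduced day-7 and day-14 lysates on a 3–8% Tris-acetate gel beside the same donor's fresh dispase-isolated cells, loading 12 µg each. Blot for MUC5AC, and judge each flask by its roughly 500 kDa smear per microgram as a share of the fresh signal.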